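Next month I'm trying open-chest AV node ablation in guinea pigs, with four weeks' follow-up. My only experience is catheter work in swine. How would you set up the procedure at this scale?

I'd adapt the rat approach, using a right thoracotomy and a polished, blunt electrode about 0.8 mm across. Lift the right atrial appendage and rest the tip on the surface between the fat pad and aortic root, clear of the aorta. In rats, embedded needles can stick and tear on withdrawal, while 2 mm tips risk fatal aortic injury. Results vary between labs and may not transfer to guinea pigs, so check landmarks and clearance on cadavers, then power and lesion depth in terminal animals.

The airway is often the hardest part. Clear the mouth, intubate under direct vision, and ventilate with isoflurane at about 6 to 8 mL/kg and 50 to 60 breaths per minute. Use brief burns and confirm 20 minutes of dissociation before closing.

Don't assume guinea pigs will tolerate block as rats do. Have epicardial pacing ready, and follow three or four for a week before committing the cohort. Provide warmth, multimodal analgesia and early assisted feeding, and avoid penicillins.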